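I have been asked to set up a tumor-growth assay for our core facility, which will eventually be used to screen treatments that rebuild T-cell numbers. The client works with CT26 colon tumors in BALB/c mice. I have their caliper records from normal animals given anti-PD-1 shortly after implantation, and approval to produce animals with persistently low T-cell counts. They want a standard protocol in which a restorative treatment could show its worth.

A rescue screen needs a deficit to rescue, and copying their early dosing might leave me without one. Just-palpable MC38 tumors can respond to anti-PD-1 even with under a fifth of normal T cells. CT26 might do likewise.

My first job is therefore a size pilot, with antibody alone and isotype, in depleted and sham hosts. I will include starts at 100–200 mm³. Even for MC38, laboratories get conflicting answers at that size, so I cannot assume I need anything more elaborate.

If no size distinguishes the hosts, I will try chemoradiotherapy before blockade. It probably supplies antigen and makes the response depend on T-cell expansion, which depleted animals struggle to deliver. The evidence is slim and comes from C57BL/6 mice, so I must check both tolerability and effect in BALB/c.

My starting recipe is 200 µg intraperitoneal anti-Thy1.2, thymectomy a week later, and six weeks of recovery, followed by blood counts to confirm levels below 20% of sham. I will place 100,000 cells subcutaneously in the thigh so that I can shield the body. At 100–150 mm³, calculated as length × width²/2, I will randomize within each host. All four arms get 12 Gy locally and 4 mg/kg intraperitoneal cisplatin that day. Anti-PD-1 or isotype follows 2, 5 and 8 days later, at 10 mg/kg intraperitoneally.

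I will take measurements three times a week up to the humane endpoint and fit log volume in a mixed model. The host × treatment × time term tells me whether the benefit differs.

Before accepting the assay, I want sham tumors to regrow after chemoradiotherapy, with clear added control from antibody and little or none in depleted mice. If shams gain nothing, I have learned nothing about the hosts. If both gain equally, I need a tougher setting. The client will see every condition I tried, with a note that this version measures blockade after chemoradiotherapy.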